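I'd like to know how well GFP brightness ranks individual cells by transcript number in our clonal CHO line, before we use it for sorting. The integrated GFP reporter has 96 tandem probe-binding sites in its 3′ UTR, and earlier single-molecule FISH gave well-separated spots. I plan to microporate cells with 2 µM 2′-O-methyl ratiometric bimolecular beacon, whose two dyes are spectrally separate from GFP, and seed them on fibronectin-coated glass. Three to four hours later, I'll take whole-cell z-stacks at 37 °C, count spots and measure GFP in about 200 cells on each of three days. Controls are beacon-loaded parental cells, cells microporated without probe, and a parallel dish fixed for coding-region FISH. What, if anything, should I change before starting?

The aim is to rank cells, so I care most about errors that vary from cell to cell or grow with expression. Missing a constant fraction of transcripts would do little harm. With 96 binding sites, each transcript should be bright even when partly occupied, and the earlier well-separated FISH spots suggest that crowding will not flatten counts at the top of the range.

Microporation does deliver uneven amounts of probe. However, the reference dye shows which cells loaded, and counting spots is less sensitive to loading than measuring total fluorescence. The 2′-O-methyl backbone should resist degradation over a few hours, and beacon-loaded parental cells will reveal spots from nonspecific opening or trapped probe. Spectral separation makes GFP bleed-through an unlikely source of false correlation.

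Could the beacon alter what it measures? Binding in the 3′ UTR might affect translation or transcript stability, but ordinary GFP turns over slowly, so most of the signal at three to four hours should predate loading. The cells microporated without probe cover effects of the beacon on GFP, and coding-region FISH gives an independent count distribution. That comparison should also expose serious miscounting from transcripts moving between slices at 37 °C. Fibronectin should help the cells spread enough to image by then.

GFP accumulates over many hours, whereas transcript numbers can fluctuate faster, so the correlation may be modest. That would be a real limit on sorting by brightness, and it is exactly what you are trying to measure. About 200 cells on each of three days should be ample to estimate it and see whether it holds up.

I would start as planned, without changing the design. In the analysis, I would calculate the rank correlation between whole-cell GFP and spot count separately for each day, and confirm that the live count distribution resembles the FISH distribution, particularly at the high end. I am fairly confident that this will give a trustworthy answer about how well GFP ranks these cells, although I can't predict whether the ranking will be good enough for your sort.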